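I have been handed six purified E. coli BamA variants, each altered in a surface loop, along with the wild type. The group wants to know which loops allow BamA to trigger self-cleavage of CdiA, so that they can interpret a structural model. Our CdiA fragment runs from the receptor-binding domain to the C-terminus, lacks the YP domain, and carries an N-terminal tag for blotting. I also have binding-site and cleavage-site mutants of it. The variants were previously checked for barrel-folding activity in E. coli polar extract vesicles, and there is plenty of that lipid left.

Before I can rank anything, I need a membrane in which wild-type BamA gives a signal. The leftover extract is the wrong choice. It supports BamA-catalysed folding, but CdiA appears to dock on BamA and insert itself without the gating action. In extract I should expect no detectable cleavage, so every loop would look essential.

I will use DMPC (14:0 PC). Saturated C10 and C12 PCs work less well, while longer or unsaturated PCs and short-chain PE or PG are unlikely to work at all. A thin PC bilayer makes me worry about receptor-independent cleavage, but in DMPC that is only about a tenth, against roughly 70% or more with BamA. That leaves room for intermediate variants.

For each BamA, I will mix 40 µl of sonicated aqueous DMPC at 20 mg/ml with 200 µl of 10 µM protein in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. Empty liposomes get identical handling. After five minutes on ice, I will add 8 ml of detergent-free buffer and chill for 30 minutes. Then I will pellet at about 250,000 × g for two hours, resuspend in 200 µl, and sonicate briefly until translucent.

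Each reaction needs about 2.5 µM reconstituted BamA and 1 µM CdiA, freshly diluted from urea. I will sample over four hours at a steady 25 °C, since DMPC melts near 24 °C, then blot for the tag and calculate cleaved/(cleaved + uncleaved).

The CdiA binding mutant should approach the empty-liposome level, and the cleavage-site mutant should stay intact. For weak BamA variants, I will pellet and wash with carbonate to separate poor insertion from poor cleavage. With wild type, about four fifths of CdiA should be stably associated within 30 minutes.

My ranking will apply to this fragment under these conditions. It will not establish what the loops do amid lipopolysaccharide.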